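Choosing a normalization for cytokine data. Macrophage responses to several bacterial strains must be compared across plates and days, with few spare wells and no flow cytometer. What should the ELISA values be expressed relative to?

Express them relative to one reference strain, usually the wild type, run on every plate at the same MOI. It is probably in your experiment already, and it tracks daily changes in macrophage responsiveness to bacteria better than LPS does. Give it triplicate wells if possible, since its noise enters every ratio, and keep two uninfected wells to check background.

Convert readings to pg/mL using each ELISA plate's own standard curve, then divide by the reference from the same culture plate for display. Do the statistics on log concentrations with experiment as a blocking factor, counting independent days or donors as your replicates. Show the raw values too.

If there is no natural reference strain, use single-use aliquots from one batch of heat-killed bacteria, provided they induce your cytokine well. Avoid fold change over uninfected cells, because dividing by a value near zero magnifies noise. Total protein at harvest is also misleading when strains kill different numbers of cells.

Seed equal cell numbers and plate each inoculum to confirm the dose. An LDH assay on leftover supernatant will flag unequal toxicity, and needs only a couple of extra wells for maximum lysis. If you can, freeze the supernatants and assay them together, keeping each experiment on one ELISA plate.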